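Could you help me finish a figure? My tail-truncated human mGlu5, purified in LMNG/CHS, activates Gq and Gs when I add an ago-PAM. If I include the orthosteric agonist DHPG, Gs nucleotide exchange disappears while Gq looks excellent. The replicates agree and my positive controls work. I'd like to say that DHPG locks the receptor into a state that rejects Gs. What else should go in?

A pattern like yours can arise because the ligands favor a state that excludes Gs, or because the receptor is in detergent. Even LMNG/CHS can silence one response and leave the others healthy, perhaps by shifting the balance of active states or destabilizing the protein. Your replicates and controls all share those micelles, so step 3 is the one that decides your claim.

1. Hold aliquots at a range of temperatures for 30 minutes and find where half the radioligand binding survives. Work well below that point.

2. Run each G protein with no ligand, DHPG, ago-PAM and both, titrating to confirm saturation. Begin with 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS for 10 minutes at 15 °C.

3. Put some of that same preparation into lipid and repeat the entire panel. Try 12% bicelles of DMPC:CHAPSO at 2.8:1. Use Dunnett's test against the ligand-free control for each environment, since basal exchange may differ.

4. Measure IP1 for Gq and cAMP for Gs in cells, making sure to include the two ligands together. Coexpress a transporter to lower ambient glutamate. Include full-length receptor, because removing the tail can raise cAMP responses.

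5. Let the comparison set your wording. If Gs activation returns in lipid, write that its loss depends on the environment. If it stays absent in lipid and cells, you have support for ligand-directed selectivity. If you must write now, describe the loss in LMNG/CHS and say that it may reflect the missing bilayer and needs testing in lipid.

The evidence for rescue by lipid is limited and the mechanism is unproven, so your ligand pair could still be selective. A rescue would not rule out distinct active conformations, and neither outcome would establish what the receptor couples to in neurons.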